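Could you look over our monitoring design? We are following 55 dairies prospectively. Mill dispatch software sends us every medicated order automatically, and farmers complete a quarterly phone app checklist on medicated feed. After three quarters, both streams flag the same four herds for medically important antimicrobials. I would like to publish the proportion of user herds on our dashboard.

Publishing four of 55 as verified could understate use considerably. Automatic dispatch data still cover only what leaves a mill. A tub of premix from the veterinarian's truck never enters that stream, and farmers may not tick "medicated feed" for a short course.

I would add a third stream containing prescriptions and dispensing transactions from each herd's practices. Backfill it to enrollment, including prescriptions already active then, and have handwritten ones scanned. Give the app a separate prompt about outbreak products stirred into milk or rations.

Next, have the database resolve each prescription to a dispatch, a practice sale or no purchase, and flag dispatches without prescriptions. A herd enters the numerator when any stream records purchase or use. Unfilled prescriptions get their own table.

Until then, display "at least four herds; products supplied by veterinarians may be missing." The count could roughly double, but support for that figure is limited, and only your linkage will tell. Total in-feed quantity, being largely ionophores, will probably change little.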